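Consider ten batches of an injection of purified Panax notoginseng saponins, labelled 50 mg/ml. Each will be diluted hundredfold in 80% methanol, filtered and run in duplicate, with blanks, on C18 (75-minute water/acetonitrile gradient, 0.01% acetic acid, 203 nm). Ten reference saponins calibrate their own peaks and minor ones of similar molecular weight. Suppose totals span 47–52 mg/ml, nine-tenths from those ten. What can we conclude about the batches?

The batches are consistent in total saponin content and close to the label, at 94–104% of the stated 50 mg/ml.

Many compounds absorb at 203 nm, so could flavonoids or other plant constituents be inflating the totals? They would have to survive purification and then coincide with saponin peaks on a 75-minute gradient, which is unlikely on any important scale in a purified saponin product. Blanks account for solvent peaks. Moreover, nine-tenths of each total comes from peaks matched to their own standards. The indirectly calibrated remainder is roughly 5 mg/ml, so even a 20% error there would move the total by only about 1 mg/ml, leaving the conclusion intact.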